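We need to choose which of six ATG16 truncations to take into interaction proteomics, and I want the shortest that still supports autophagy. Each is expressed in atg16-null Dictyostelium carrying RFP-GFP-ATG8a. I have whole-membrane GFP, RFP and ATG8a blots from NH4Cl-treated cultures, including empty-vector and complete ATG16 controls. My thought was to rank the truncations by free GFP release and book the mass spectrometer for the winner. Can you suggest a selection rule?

Base your shortlist on the roughly 54 kDa RFP-GFP fragment. In these cells the tags can stay attached to each other after losing ATG8a, so ranking by free GFP could reject every functional truncation.

Verify that the fragment contains both tags, lacks ATG8a and is stronger with complete ATG16 than with empty vector. From background-corrected GFP signals, compute fragment / (fragment + uncleaved reporter), counting free GFP as additional product only if it appears and depends on autophagy. Choose the shortest truncation that reproducibly approaches complete ATG16 under identical treatment.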